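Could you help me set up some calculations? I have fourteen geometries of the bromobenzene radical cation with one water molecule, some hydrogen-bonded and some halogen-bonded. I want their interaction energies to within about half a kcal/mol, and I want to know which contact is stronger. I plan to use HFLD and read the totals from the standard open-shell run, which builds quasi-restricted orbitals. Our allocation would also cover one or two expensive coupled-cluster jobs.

Keep the quasi-restricted orbitals (QROs) for dispersion, but take the Hartree–Fock part from unrestricted (UHF) energies. Only the dispersion step needs a restricted determinant. For halobenzene radical cations with water at tight settings, taking both terms from QROs adds about 0.7 kcal/mol of average error, which is more than your whole allowance. A restricted open-shell (ROHF) reference adds about 0.3.

First, compute the complex, cation and water at the geometry of the complex, all in its full basis. The counterpoise-corrected total is:

ΔE = E_UHF(complex) − E_UHF(cation) − E_UHF(water) + E_disp(QRO)

Use TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation. The cheaper NormalPNO setup roughly triples the error in comparing your two contact types. As precautions, skip PNO extrapolation and go no larger than aug-cc-pVQZ.

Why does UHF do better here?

The reason is unknown. The difference does lie mainly in the Hartree–Fock term, because dispersion barely changes with the reference. The advantage doesn't carry over to MP2, which favors ROHF for these complexes, so MP2 can't choose for you.

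Second, inspect ⟨S²⟩ for each complex and its cation. A deviation above 0.2 from the doublet value of 0.75 is a warning, though not a calibrated cutoff. Very limited evidence indicates that UHF can be the worst choice under strong spin contamination, so compute the ROHF and QRO totals too wherever you see it.

Third, even if the spin values are clean, compare all three references on a representative complex against DLPNO-CCSD(T) with basis and PNO extrapolation. In its local energy decomposition, look for a large nondispersive term that the triples don't offset, since HFLD omits both and relies on their cancelling.

Keep UHF for all fourteen geometries if it meets your target, and switch if a restricted reference is clearly closer. If all three miss, or that term goes uncancelled, use full DLPNO-CCSD(T).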